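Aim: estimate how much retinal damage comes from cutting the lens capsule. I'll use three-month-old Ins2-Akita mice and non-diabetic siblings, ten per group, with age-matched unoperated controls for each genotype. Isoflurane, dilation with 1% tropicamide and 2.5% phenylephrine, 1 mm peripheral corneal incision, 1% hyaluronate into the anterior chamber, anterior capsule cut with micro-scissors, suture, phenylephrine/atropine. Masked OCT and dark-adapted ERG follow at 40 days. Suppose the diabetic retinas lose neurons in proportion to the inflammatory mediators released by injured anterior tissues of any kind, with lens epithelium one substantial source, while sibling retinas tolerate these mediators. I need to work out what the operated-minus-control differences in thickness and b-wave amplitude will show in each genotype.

If I picture myself as an Akita retinal neuron, I never encounter the scissors, only the mediators drifting back from the front of the eye. These begin with the corneal incision, increase as hyaluronate and instruments disturb the chamber and iris, and increase again when the capsule is cut. The sutured cornea then keeps releasing them for days as it heals. I respond to the total, whatever its source, while my counterpart in an unoperated eye gets none of it.

Could the non-lens share be negligible? It would have to be small beside the lens contribution, but a 1 mm incision spans roughly a third of a mouse cornea's diameter, and the suture prolongs the irritation. Lens epithelium being one substantial source doesn't make it the only one.

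Might the effect have disappeared by day 40? The inflammation may subside, but dead neurons aren't replaced, so the deficit should persist. Lens or corneal opacity could degrade OCT and alter the light reaching the retina, so I would grade it and compare saturated ERG responses.

I expect negative operated-minus-control differences in both thickness and b-wave amplitude in Akita mice, and differences near zero in their tolerant siblings. However, the Akita deficit will measure the whole operation and overstate the damage from cutting the capsule. I would add a sham group for each genotype, with identical anaesthesia, drops, incision, hyaluronate and suture but an untouched capsule. Operated minus sham then estimates the capsule's contribution, and sham minus unoperated estimates the damage from surgical access.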